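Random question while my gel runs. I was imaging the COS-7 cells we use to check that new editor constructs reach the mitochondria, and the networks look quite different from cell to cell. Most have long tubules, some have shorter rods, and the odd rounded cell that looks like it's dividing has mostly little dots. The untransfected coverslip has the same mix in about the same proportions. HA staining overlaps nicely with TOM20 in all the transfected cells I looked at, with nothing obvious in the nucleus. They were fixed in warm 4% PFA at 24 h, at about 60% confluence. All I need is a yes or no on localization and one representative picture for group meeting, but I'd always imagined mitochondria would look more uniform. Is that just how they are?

Yes, that's just how they are. Mitochondria constantly fuse and divide, so an unsynchronized COS-7 culture normally has a mix of long tubules and shorter rods. They also fragment during mitosis, which explains the dots in your rounded cells. The same mix on the untransfected coverslip tells you the construct isn't noticeably changing their shape.

Your localization answer is also a yes, since HA overlaps with TOM20 and there's nothing obvious in the nucleus. For the picture, choose a flat, well-spread cell with moderate expression and the tubular network that most of them have. Show HA, TOM20 and the merge with a scale bar, adding an enlarged inset from the thin edge of the cell, where individual tubules are easiest to see. If you can get an untransfected neighbor in the same field, it makes a handy built-in control for the HA staining.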